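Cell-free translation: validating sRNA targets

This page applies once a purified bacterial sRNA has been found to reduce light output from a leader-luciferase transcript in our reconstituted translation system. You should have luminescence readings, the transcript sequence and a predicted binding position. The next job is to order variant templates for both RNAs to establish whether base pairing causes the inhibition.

1. List all matches to the 10–15 sRNA nucleotides around the planned substitution before ordering. Cover the leader and early codons, accept wobbles and weak matches, mask the strongest hit, and check by eye. One segment can bind two places, so repairing only the favorite may fail despite real pairing.

2. Diagram each duplex to locate the opposing bases. Avoid disturbing the start codon, Shine-Dalgarno core or folding, since these affect translation themselves.

3. For two sites, order unchanged, first-site, second-site and doubly compensated templates. Only the last restores every contact with mutant sRNA.

4. Translate each with buffer, wild-type sRNA and mutant sRNA. Divide its buffer signal by its signal with sRNA, because basal yields differ.

5. Judge the set together. A switch confined to the double template implicates both sites. Lingering wild-type inhibition of a single variant may simply reflect the untouched site.

6. Compare both sRNAs on the double variant by gel shift to check binding independently. Claiming simultaneous occupancy requires stoichiometry.

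The need for double repair has little documentation, so accept a clean single-site switch when you get one.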